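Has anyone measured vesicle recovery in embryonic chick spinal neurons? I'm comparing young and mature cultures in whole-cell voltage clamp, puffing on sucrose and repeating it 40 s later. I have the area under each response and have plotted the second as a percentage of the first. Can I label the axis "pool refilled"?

Best answer: Label it "relative charge recovery." Sucrose can increase access resistance, so your second response may shrink even after complete refilling. A rise of around twofold is plausible, but the evidence is sparse and may not carry over to chick cells.

Find out by adding a 5 mV hyperpolarizing step right before each puff. Dividing 5 by the capacitive peak in nA gives the resistance in MΩ. Show both values for each age. Compare ages cautiously if mature cells have bigger currents, since the same rise depresses their ratio more.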